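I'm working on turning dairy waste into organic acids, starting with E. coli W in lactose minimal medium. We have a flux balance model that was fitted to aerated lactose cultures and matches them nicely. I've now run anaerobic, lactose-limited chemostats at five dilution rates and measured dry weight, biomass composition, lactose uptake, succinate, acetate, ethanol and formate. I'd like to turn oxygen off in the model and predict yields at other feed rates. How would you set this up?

Replace the model's ATP maintenance parameters before you predict anything. Their total is J = NGAM + GAM × μ, with μ the growth rate, NGAM the non-growth-associated cost and GAM the growth-associated cost. Fitting makes J soak up whatever ATP the model thinks is left over, including any excess from overly efficient respiration. Turning oxygen off leaves that charge in place.

For K-12 on glucose, J is roughly 70 mmol/gDW/h in fast aerobic growth, but only about 20 anaerobically, where it hardly changes with growth rate. At high uptake, aerobic values can make predicted growth a third to a half too low and send too much carbon into products. The error shrinks at slow growth and may reverse. Your strain and sugar need their own fit.

1. Set aside acetate, ethanol and formate for validation.
2. Enter your biomass composition, close oxygen uptake and remove the old maintenance charges.
3. For each chemostat, fix growth and succinate secretion at their measured values. Vary J until the minimum lactose uptake equals your measurement.
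4. Fit both slope and intercept of J against μ, allowing a slope near zero. Merely rescaling the aerobic line would preserve its shape.
5. Use the intercept as the maintenance reaction's lower bound and the slope as GAM in the biomass reaction. Change ATP, water, ADP, phosphate and protons together, keeping ATP used as a building block. The fitted total already covers protein polymerization, so add nothing for that.
6. Predict the three withheld secretion rates. Also compare fermentative ATP production with precursor synthesis costs plus four ATP per polymerized amino acid. A large surplus suggests inflated maintenance.

Other groups' results are mixed, so let those checks decide whether the fit holds for your cultures. Refit if you move to a different growth limitation or add an electron acceptor such as nitrate.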